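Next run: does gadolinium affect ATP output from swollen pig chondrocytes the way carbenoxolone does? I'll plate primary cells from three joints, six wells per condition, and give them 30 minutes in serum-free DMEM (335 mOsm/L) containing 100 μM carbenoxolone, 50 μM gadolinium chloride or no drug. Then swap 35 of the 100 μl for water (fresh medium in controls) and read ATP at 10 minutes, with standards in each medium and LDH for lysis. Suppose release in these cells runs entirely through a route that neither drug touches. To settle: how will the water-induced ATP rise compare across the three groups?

Replacing 35 of the 100 μl with water takes the medium from 335 to about 218 mOsm/L, a drop of roughly 117. Could the drugs add enough solute to alter that stimulus? Carbenoxolone, as the disodium salt, gives three particles, so 100 μM adds about 0.3 mOsm/L. Gadolinium chloride gives at most four, so 50 μM adds up to 0.2 mOsm/L. A 1 μl error in the water would shift the final value by about 3 mOsm/L, ten times as much. All three groups therefore get effectively the same shock.

The cells should swell alike, and if neither drug touches the release route, they should release ATP alike. Standards in each medium correct for effects of the drugs or dilution on the assay, the fresh-medium swap accounts for release caused by pipetting, and LDH will flag lysis.

I expect ATP at 10 minutes to rise above the matching isotonic control by about the same amount with carbenoxolone, gadolinium and no drug, within the scatter among wells and joints.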